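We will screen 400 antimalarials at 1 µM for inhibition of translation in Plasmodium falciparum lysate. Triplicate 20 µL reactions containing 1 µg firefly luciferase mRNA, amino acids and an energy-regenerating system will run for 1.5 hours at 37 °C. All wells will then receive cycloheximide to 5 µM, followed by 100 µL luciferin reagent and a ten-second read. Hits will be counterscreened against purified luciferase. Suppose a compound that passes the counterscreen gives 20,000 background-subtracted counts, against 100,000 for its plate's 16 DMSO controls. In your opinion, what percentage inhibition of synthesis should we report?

Let's start with what the luminometer sees: light from active luciferase. With luciferin and ATP supplied in excess and the detector in range, that light is proportional to the enzyme made. A compound that did nothing should give about 100,000 counts, and a complete translation block should give about zero after subtraction.

Could cycloheximide hide enzyme that has already been made? It acts on ribosomes, and we have no reason to expect appreciable luciferase inhibition at 5 µM, diluted to roughly 0.8 µM for the read. It also goes into every well after synthesis. Even if it halved the light, we would get the same ratio. To mislead us, it would have to dim the compound wells selectively, which is very unlikely.

Could the compound itself suppress the light? Direct enzyme inhibition or optical quenching would mimic reduced synthesis, but it would take a fivefold effect to explain this reading, with the compound diluted to roughly 0.17 µM. A counterscreen at matching concentrations would readily show that, and this compound passed.

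We could also get less active enzyme through mRNA degradation, energy depletion or impaired folding. The first two would still reduce synthesis, and a fivefold folding defect at 1 µM is a much less likely explanation. These are questions for follow-up on mechanism.

So we calculate 100 × (1 − 20,000/100,000) and report 80% inhibition of luciferase synthesis at 1 µM over 1.5 hours, relative to the same plate's DMSO controls. No correction for cycloheximide is needed.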